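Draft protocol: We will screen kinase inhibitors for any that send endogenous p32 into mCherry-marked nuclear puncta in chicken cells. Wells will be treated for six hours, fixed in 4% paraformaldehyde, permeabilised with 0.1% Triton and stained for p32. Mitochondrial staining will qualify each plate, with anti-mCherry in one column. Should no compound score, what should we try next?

Comments: The readout is qualified in one location and then trusted in another. Binding reports only exposed sites, and different surroundings can leave different sites exposed. Clumps of huntingtin protein, for instance, look hollow with one antibody and solid with another, probably because the first one's site is less available inside.

Your puncta could be like those dark centres, so an active compound might be discarded. A p32 antibody can miss puncta while staining mitochondria, nucleoplasm and even cytoplasmic clumps, for reasons still unsettled. The anti-mCherry column could pass regardless, since it shows only that an antibody gets in. Before changing doses, and ideally on the first plate:

1. Fuse GFP to the N-terminus of p32 lacking about 75 leading residues, so that it escapes mitochondrial import. Retain the antibody's epitopes.
2. Express it alone and with the marker, then apply your usual p32 stain with a far-red secondary.
3. Compare background-subtracted punctum-to-nucleoplasm ratios in the green and far-red channels.
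4. Accept negative wells only if both rise in the marked puncta. If GFP alone rises, try another antibody or fixative and repeat this control.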